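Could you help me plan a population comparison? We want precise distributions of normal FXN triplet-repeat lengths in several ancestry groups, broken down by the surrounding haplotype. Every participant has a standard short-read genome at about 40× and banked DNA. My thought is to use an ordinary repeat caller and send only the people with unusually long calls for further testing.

Sequence long-read amplicons from every participant in the comparison, and use the existing genomes for SNP haplotypes. Retesting only long calls would skip the people you most need to find. At this Alu-embedded repeat, HipSTR often misses a longer normal allele, leaving an unremarkable short homozygous call. ExpansionHunter also disagrees with amplicons in such carriers, even for alleles shorter than a read. Groups with more carriers are therefore open to more distortion.

Begin with long-range PCR and confirm product sizes on a gel. Purify the amplicons and collect about 3,000 nanopore reads across the repeat for each person. Process all groups with the same basecalling model, so that a software difference cannot pass for a population difference. Obtain lengths from TRGT, then review individual reads, giving priority to calls at odds with the gel or haplotype.

High coverage leaves any systematic counting bias intact. Reserve DNA from a subset covering short and long alleles, and size it by capillary analysis before you publish the distributions as exact counts.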